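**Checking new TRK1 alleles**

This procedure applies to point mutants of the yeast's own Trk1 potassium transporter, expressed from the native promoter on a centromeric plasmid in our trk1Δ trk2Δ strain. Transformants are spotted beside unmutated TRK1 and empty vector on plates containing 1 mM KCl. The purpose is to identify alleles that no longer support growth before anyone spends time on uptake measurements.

Raising potassium as a precaution could make badly impaired alleles look normal. Selection at 5–10 mM suits weak uptake routes such as hERG, which fails at 1 mM even when functional. Trk1 is an efficient uptake protein, so the standard plates apply.

1. Pregrow with 100 mM KCl and wash, because carryover feeds inactive mutants.
2. Spot on 1 mM to score function, and on 100 mM to check health.
3. Confirm that unmutated TRK1 grows under selection and empty vector does not, because results differ between labs.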